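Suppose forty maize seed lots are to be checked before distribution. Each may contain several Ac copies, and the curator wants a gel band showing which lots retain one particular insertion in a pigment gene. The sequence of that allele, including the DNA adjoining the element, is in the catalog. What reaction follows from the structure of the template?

Exponential amplification requires two priming sites facing each other. At an insertion junction, Ac supplies one and the flank must supply the other. When the flank is unknown, a tailed degenerate primer has to provide that second site during a few permissive cycles. Here the catalog gives the flank, so both primers can be specific. If their 5' ends lie a and b bases from the junction, the product measures a + b bases. Run ordinary PCR with that pair, alongside a known carrier and a water blank, and pass the lots giving that band.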